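A vial of very oily carotenoid pigments, waiting for chromatography in a tray at 10 °C, can give less signal every hour. The tray is chilled to protect samples, but these pigments probably crystallise out, so the analyst underestimates them. At 20 °C the signal holds.

More generally, a temperature chosen by habit can remove the very thing being measured while sparing the rest of a sample.

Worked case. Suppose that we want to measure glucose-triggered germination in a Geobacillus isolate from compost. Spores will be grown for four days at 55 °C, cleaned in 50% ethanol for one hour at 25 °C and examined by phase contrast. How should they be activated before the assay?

The habitual choice, 100 °C for 30 minutes, resembles the cold tray: it helps many samples, but can selectively harm those in a susceptible state. Here the sugar response would disappear, as the pigment signal does, and the isolate would be wrongly classed as unresponsive. The mechanisms differ, and ethanol's role, possibly sensitising germination proteins or the inner membrane, is unproven.

What must be learned about these spores is that ethanol and heat each activate them, whereas ethanol followed by heat leaves germination at 5% or less. The cleanup therefore already supplies the activation. Wash four times in water, omit boiling, and incubate at 55 °C with and without 100 mM glucose. Score 100–150 spores at zero and four hours.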